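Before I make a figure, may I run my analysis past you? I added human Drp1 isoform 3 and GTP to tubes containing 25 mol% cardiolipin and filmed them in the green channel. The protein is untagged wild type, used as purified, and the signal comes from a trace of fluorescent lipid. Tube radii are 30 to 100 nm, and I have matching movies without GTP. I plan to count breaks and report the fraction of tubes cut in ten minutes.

A hasty verdict would blame the green label for damaging Drp1 and send you off to validate a protein probe. That concern arises when Drp1 carries a dye or GFP, whose harm can be hidden by unlabeled protein in the mixture. Your fluorophore is on the lipid, so go ahead. Divide the tubes cut by the tubes observed, and compare with your no-GTP movies at matched radii across independent preparations. Labs report mixed results with fluorescent Drp1, so if you use it later, check its binding and lipid-stimulated GTPase activity alone.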